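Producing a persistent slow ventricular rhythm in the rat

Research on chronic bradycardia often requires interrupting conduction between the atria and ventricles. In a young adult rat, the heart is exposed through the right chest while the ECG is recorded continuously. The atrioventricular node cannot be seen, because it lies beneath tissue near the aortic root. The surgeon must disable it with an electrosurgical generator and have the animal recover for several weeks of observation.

Although a buried target invites a needle, an energized needle clings to myocardium, and its withdrawal often causes lethal bleeding. Surface coagulation reaches the node without this wound. Set a polished, blunt 0.8 mm electrode gently between the aorta and the adjacent fat pad, avoiding the aorta itself, and apply 20 W for 5 seconds. Width is critical, since a 2 mm electrode usually injures the aorta fatally. Published experience is inconsistent, so each laboratory should verify the technique by counting four-week block among all its operated animals.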